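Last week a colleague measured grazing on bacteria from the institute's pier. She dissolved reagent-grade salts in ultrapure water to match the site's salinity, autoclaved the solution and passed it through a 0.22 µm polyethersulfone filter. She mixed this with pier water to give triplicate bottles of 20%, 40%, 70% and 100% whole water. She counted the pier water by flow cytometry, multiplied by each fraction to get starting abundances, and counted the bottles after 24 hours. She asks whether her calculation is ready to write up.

Her starting abundances are sound. Multiplying by the dilution fraction goes wrong when the diluent is freshly filtered natural seawater. About a tenth of coastal prokaryotes commonly pass a 0.22 µm membrane, so the most dilute bottles begin with many more cells than expected, and with a community shifted towards small taxa. Her diluent, however, was made from salts and ultrapure water and then autoclaved. There was no seawater community upstream of the filter, so the bacteria in her bottles came from the pier water she measured out.

She can complete the analysis in the usual way.

First, she should keep N₀ = N × D, where N is the pier count and D is the whole-water fraction. Her bottles start at 0.2, 0.4, 0.7 and 1.0 times N. Adding an allowance for cells in the diluent would overstate these values and bias her rates downwards.

Second, she should confirm that the initial and final counts used the same stain, threshold and gates, and convert each to cells per mL.

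Third, she should calculate net growth for each bottle as k = ln(Nₜ/N₀)/t, where Nₜ is the final count and t is one day. The triplicates should remain separate points so that their scatter is visible.

Fourth, she should fit the line k = µ − g × D. The whole-water fraction represents relative grazer abundance, the intercept µ estimates growth without grazers, and g estimates grazing mortality in undiluted water.

Fifth, she should inspect the residuals for curvature and report both rates, per day, with confidence intervals.

Her methods section should give the diluent recipe, since artificial seawater also dilutes the natural dissolved food supply, and the fit assumes similar growth across bottles. With those routine checks, she can write up the calculation as it stands.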